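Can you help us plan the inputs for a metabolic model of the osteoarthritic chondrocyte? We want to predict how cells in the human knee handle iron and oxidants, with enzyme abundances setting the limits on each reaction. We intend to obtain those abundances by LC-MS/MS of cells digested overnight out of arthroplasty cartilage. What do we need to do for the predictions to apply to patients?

Your most important decision comes before the modeling: fix the cartilage before you digest it. Chondrocytes left alive in collagenase overnight alter their protein expression. Against cells fixed first, most proteins show no clear change, but hundreds differ, generally upward. HMOX1, which breaks down heme and releases iron, is on the order of a hundred times higher. Your model would treat that response to isolation as capacity present in the patient.

For each donor, set aside some undigested cartilage. Fix 1.5 g of fragments in 0.1% paraformaldehyde at 4°C for 2 hours, then wash with PBS. Prepare the enzymes in high-glucose DMEM with 10% fetal bovine serum. At 37°C, apply 0.1% pronase for 1 hour and then 0.1% type I collagenase overnight, with agitation. The tissue will still give up its cells. Wash them and extract in 5% SDS buffer, for a depth of approximately 7,000 proteins.

Enter the abundances as approximate constraints, never as native copy numbers. One explanation for some of the differences, still unexamined, is that fixed cells lose protein while being digested. Vary the inputs to find which enzymes control your predictions.

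Should you want to use your unfixed digest for particular enzymes, divide cartilage from three or four donors and fix half before digestion and half after. Immunoblot the same number of cells for those enzymes and HMOX1. Where enzymes consistently disagree by more than 1.5-fold, either value could be distorted, so fix first and consult undigested tissue. Where they agree and HMOX1 is far lower with prior fixation, retain your digest for them, recognizing that a shared change would go unseen. If HMOX1 also agrees, the fixative may have failed, so compare with the reserved cartilage.

Build the model on tissue fixed first, and confirm its controlling enzymes in undigested cartilage before making predictions about patients.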